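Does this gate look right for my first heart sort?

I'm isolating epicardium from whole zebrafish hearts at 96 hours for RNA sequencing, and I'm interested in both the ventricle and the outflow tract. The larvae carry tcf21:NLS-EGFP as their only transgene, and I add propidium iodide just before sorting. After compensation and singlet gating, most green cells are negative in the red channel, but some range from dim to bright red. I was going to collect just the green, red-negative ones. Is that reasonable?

Yes, go ahead with that gate. In your tube, red fluorescence above background reports propidium iodide entering cells with damaged membranes, and you want those cells out of an RNA preparation.

Dropping red events becomes a concern when the fish also carry myl7:mCherry-CAAX. At this age, some ventricular epicardial cells in those animals are weakly mCherry-positive. Removing them loses part of the ventricle's covering and probably gives the outflow tract too much weight, so one would locate them in intact hearts and retain them. Your larvae have only the EGFP transgene, which means no myocardial reporter signal exists to cause that loss.

Use unstained nontransgenic cells for background, unstained EGFP cells to position the red cutoff, and dye-stained nontransgenic cells as the other single-color control. Keep your singlet gate and collect the EGFP-positive, dye-negative population. Hold the suspension on ice and sort promptly to limit further damage.

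Afterward, do the usual identity check for postnb, wt1a and aldh1a2, with little sarcomeric RNA. Since you started with whole hearts, expect the sample to contain both regions you care about.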